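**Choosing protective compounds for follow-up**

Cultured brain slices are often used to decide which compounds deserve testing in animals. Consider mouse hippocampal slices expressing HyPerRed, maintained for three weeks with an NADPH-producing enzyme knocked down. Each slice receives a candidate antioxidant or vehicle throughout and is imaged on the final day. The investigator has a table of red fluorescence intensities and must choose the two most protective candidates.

Choosing the dimmest slices could reverse the correct ranking. Sustained redox disruption may extinguish a protein sensor beyond ordinary fading with age. An ineffective compound could therefore leave slices dark, while a protective one might preserve fluorescence. Support for this loss is limited to qualitative observations in flies, so it must be checked in slices.

Before ranking, examine each genotype and treatment at several culture ages, beginning around day five. Define background with sensorless slices. Challenge permeabilized sister slices with 600 µM peroxide and then 10 mM pyruvate, optimizing from those doses. Rank by fluorescence only at ages when every group is above background and responsive. List dark slices as unmeasurable, with counts per group. Dividing by a reference fluorophore cannot recover a signal that has reached background.

For the three-week decision, stain fixed slices for 4-hydroxynonenal and divide by N-cadherin in a defined region, after confirming that N-cadherin is stable. This ratio reflects lipid damage rather than peroxide concentration. Advance compounds that reduce it relative to vehicle and also preserve neurons.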